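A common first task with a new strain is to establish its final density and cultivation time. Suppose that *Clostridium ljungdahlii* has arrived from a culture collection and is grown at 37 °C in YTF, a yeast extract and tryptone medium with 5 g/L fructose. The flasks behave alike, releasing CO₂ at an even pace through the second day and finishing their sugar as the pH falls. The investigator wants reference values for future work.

Curves like these arise when cells exhaust the medium's iron and continue fermenting while building little biomass. Every flask runs short alike and still finishes its sugar, so the endpoints look trustworthy and acidity gets the blame.

Before recording reference values, add 20 µM iron(II), as 8 mg/L ammonium iron(II) sulfate hexahydrate, and run unsupplemented flasks from the same preculture alongside. Expect roughly half the cultivation time and over half as much biomass again. The evidence covers few ingredient lots, so confirm that the CO₂ rate now rises until the fructose is exhausted.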